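Reading hastily, I would have taken blank staining for the copper pump ATP7A to mean that a patient's cells had destroyed it. But the stain shows the pump mainly when it gathers in the Golgi compartment. A normal amount, dispersed, can be invisible. The signal needs both presence and concentration, so its absence says little about presence alone.

Now for my own job.

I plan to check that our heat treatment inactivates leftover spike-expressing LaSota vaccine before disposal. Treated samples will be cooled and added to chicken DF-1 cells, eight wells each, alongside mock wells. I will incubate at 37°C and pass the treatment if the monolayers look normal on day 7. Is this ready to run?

My verdict also rests on a blank, from a signal with two requirements, and failing either gives the same picture. Surviving virus corresponds to the pump, and visible cell damage to its gathering in the Golgi. DF-1 can show no discernible damage with LaSota, despite coming from chickens. I could therefore approve a treatment that leaves live virus.

It isn't ready. A protein blot rescues the pump measurement, but would also detect dead virus, so I need cells that display infection. I'll use adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, scoring aggregates and monolayer disruption on days 4 and 7. HEK293 may show only isolated rounding. Since visibility varies with construct and medium, I'll establish my detection limit by titrating the unheated vaccine itself, with no GFP stand-in.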